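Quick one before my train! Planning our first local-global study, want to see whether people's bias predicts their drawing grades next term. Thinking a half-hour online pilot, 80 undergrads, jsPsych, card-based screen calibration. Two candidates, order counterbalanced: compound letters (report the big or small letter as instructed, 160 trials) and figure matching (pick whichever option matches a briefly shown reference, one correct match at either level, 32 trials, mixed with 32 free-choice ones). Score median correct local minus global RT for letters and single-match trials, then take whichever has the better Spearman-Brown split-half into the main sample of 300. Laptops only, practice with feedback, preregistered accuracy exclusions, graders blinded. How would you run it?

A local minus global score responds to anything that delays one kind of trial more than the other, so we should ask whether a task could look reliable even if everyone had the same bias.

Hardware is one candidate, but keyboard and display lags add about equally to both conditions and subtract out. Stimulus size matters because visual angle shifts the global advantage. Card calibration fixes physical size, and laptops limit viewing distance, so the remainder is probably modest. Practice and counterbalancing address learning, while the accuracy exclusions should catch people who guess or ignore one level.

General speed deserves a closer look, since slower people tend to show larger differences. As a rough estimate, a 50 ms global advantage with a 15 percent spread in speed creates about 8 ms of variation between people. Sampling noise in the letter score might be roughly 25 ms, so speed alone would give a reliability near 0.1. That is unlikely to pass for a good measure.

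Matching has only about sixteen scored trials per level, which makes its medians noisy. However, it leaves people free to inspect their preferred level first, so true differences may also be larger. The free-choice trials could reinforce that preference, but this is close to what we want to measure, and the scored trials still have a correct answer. There is still one way for a task to look reliable when everyone has the same lasting bias. Suppose each person settles into a way of attending for that sitting, favouring big letters today and perhaps small ones next week. Both halves would share that setting, and 160 trials would measure it well. The split-half would be high, although the score would say little about grades next term. Meanwhile, matching could capture an enduring preference and lose because each half has only about eight trials per median.

Can our pilot tell those cases apart? With one session it cannot, however many trials we add. Nor can we assume that an instructed task and an undirected one are equally sensitive to passing states, so their ranking over time could be the reverse of their ranking within a sitting.

I would repeat the same session with the same 80 students about a week later, and preregister the retest correlation as the basis for choosing. A high split-half with a poor retest would point to a temporary state, while a modest split-half with a similar retest would suggest a trait measured with few trials. The task with the better retest should go forward to the 300.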